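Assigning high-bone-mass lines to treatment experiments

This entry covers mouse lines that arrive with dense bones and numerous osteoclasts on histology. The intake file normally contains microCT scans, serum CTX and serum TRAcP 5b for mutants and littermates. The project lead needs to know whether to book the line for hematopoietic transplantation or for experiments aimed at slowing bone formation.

1. Measure resorption in culture before booking any line. Transplantation replaces osteoclasts, and serum cannot tell you whether they need replacing. CTX can exceed twice normal when they barely function, and CTX/TRAcP 5b is unreliable because TRAP secretion may also fail.
2. If bone fills the marrow space, harvest spleens, which still hold precursors. Use about six young mice per genotype, with the same tissue for controls.
3. Seed one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day. Allow seven days on mineral coating and longer on bone slices, where medium CTX also reports collagen digestion.
4. Divide each mouse's resorption by its multinucleated TRAP-positive count from parallel wells, so that number is separated from function.
5. Compare the confidence interval of the mutant/wild-type ratio with a margin preset from wild-type variability. An interval below it indicates defective cells and supports trying transplantation. One spanning it calls for more mice.
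6. If the interval lies above the margin on bone, require increased formation by calcein labeling before booking formation experiments, because functional cultures alone do not establish the cause.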